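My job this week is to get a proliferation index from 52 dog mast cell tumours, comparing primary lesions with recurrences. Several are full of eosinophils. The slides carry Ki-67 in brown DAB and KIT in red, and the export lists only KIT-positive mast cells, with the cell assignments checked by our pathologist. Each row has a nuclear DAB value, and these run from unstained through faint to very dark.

The usual score counts every brown nucleus, and its weakness is that faintly, nonspecifically stained granulocytes can inflate it when software cannot tell cells apart. That would send me towards strong nuclei per mm².

My export, however, contains only verified KIT-positive mast cells, so eosinophils enter neither numerator nor denominator. Dropping pale nuclei would just lose proliferating tumour cells. I will set the ordinary threshold above background, spot-check the overlays, and calculate 100 × Ki-67-positive mast cells ÷ all mast cells for each tumour.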